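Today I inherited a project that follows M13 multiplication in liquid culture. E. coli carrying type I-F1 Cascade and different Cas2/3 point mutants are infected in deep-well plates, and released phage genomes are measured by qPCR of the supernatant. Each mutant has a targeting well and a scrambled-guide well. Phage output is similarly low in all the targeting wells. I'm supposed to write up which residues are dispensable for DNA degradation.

First I need a strain with targeting Cascade and no Cas2/3. Cascade from this subtype can hold M13 down by itself, and counting released genomes instead of plaques doesn't tell me why fewer phage were made. My scrambled guide can't settle it, as it also prevents binding. If output stays equally low without Cas2/3, I can't call any residue dispensable. Turning down Cas2/3 expression wouldn't rescue the assay either.

In that case I'll move to a multicopy plasmid with the PAM and an exact, full-length target, where efficient interference does need the enzyme. I'll transform each strain with it and, separately, with a non-target version, then plate dilutions with inducer and antibiotics for all the plasmids. I want the ratio of non-target to target colonies per microgram from at least three independent runs.

I expect Cascade alone to cost me some colonies too, so only the excess over that strain counts for a mutant. Wild type has to sit clearly above it, allowing for scatter. Before I write "degrades", I'll check the interesting mutants as purified proteins.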